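A measurement that responds to something incidental will single out whatever has most of it. Psychologists, for instance, count choices of the poorer option as exploration. After rewards switch, that option is the old favourite, so creatures of habit look adventurous. Keeping only late trials doesn't help, because habit lingers.

Cell biologists meet the pattern when timing nanoparticles across lung cultures. Some cell lines cover themselves with deeper liquid, which possibly delays the particles, and the cells get blamed for sluggish transport.

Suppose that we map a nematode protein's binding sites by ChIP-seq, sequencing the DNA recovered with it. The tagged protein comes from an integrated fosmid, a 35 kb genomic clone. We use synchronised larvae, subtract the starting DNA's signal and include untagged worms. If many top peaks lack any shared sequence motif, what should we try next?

Ask what else raises this score, since tightening the threshold could keep the impostors, much as late trials do. Here the counterpart of habit or liquid depth is surplus DNA from the clone, which could make its genes resemble targets. In flies carrying large clones, doubtful peaks can pack the source interval despite both controls, probably through copy number.

For worms this remains a suspicion. Count peaks between the clone's ends, and compare with equally long flanking windows. Exclude the interval by default, and search for the motif again in what remains. Excluded peaks should prove poor in it. Reinstate them singly, and only on separate evidence, such as a strong motif match at a clear summit.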